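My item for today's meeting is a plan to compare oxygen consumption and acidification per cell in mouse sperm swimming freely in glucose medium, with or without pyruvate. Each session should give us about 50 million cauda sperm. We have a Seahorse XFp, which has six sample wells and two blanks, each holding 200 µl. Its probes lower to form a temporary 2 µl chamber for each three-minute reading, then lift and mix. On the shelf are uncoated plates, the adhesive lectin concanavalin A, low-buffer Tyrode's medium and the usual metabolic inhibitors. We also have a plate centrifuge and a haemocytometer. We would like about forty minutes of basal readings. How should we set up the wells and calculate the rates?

The usual setup would be to spin sperm onto concanavalin A and divide by the number plated. But you want free swimming, and tethering the head changes the flagellar load, while the lectin may alter signalling. That setup assumes cells must be attached to be measured, so suppose they needn't be.

The probe senses whatever is trapped beneath it. In a uniform suspension, that is 2 µl out of 200, or one percent of the cells. A conventional load of a million would leave only 10,000 in the chamber, probably too few. Your supply allows six million per well, however, which puts 60,000 there. Taking a rough background figure of a few hundred picomoles of oxygen per minute per million sperm, that gives around 10 to 20 picomoles per minute, which is modest but probably measurable.

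Would swimmers escape? Movement across the chamber edge should roughly balance, and mixing redistributes them each cycle. Accumulation at surfaces or settling of clumps is a more serious risk, especially if pyruvate changes motility. The other risk is that the whole well metabolizes, so lifting the probe may not restore oxygen and pH. Neither seems worse than abandoning the behaviour you want to study, and I am moderately confident that suspension will work.

Use uncoated plates without centrifugation, with 200 µl of low-buffer glucose Tyrode's at 30 million sperm per ml. Run three wells per condition at matched starting pH and two cell-free blanks, treating sessions as replicates. In the first run, count mid-depth samples after mixing at the start and end, to see whether both groups remain suspended and motile. Also inspect raw oxygen and pH across the forty minutes, and lower the density if their starting values fall substantially.

Calculate oxygen consumption from the blank-corrected concentration slope, and proton release from the pH slope and the medium's buffer capacity, using the 2 µl volume. Oxygen leakage makes absolute values approximate. Divide each chamber rate by the 60,000 sperm enclosed, not the six million loaded.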